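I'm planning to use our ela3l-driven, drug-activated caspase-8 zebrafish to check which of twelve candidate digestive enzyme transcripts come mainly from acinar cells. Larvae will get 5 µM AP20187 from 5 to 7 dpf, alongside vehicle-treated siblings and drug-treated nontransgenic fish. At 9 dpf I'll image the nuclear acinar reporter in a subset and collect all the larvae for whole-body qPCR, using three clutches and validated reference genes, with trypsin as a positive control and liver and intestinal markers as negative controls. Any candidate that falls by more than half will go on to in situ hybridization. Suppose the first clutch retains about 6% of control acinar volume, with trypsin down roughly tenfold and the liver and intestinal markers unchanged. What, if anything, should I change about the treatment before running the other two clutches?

With 6% of acinar volume left and trypsin down about tenfold, you have two different measurements agreeing that most of the tissue has gone. What matters is whether the remainder could hide a candidate you care about. Taking trypsin as the guide, a transcript made entirely in acinar cells should fall by about 90%, one that is 80% acinar by about 72%, and one that is 60% acinar by about 54%. Your cutoff therefore picks out transcripts that are more than roughly 56% acinar, compared with 50% after perfect ablation. That gap is smaller than I would expect whole-body qPCR to resolve, and it affects only candidates that barely qualify as mainly acinar.

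The remaining cells could be survivors or early regeneration during the two days off the drug. Either way, you image and collect at the same age, so their contribution is already reflected in those figures. They might raise their output of a particular enzyme, but a purely acinar transcript would need about an eightfold increase to escape your cutoff, and trypsin suggests nothing on that scale.

False positives from sick or delayed larvae would be a greater concern, but unchanged liver and intestinal markers argue against general damage, and your drug-treated nontransgenic fish cover effects of AP20187 itself. An individual gut transcript could still fall as a secondary response to losing pancreatic enzymes, and the in situ step you have already planned will show where it is really expressed.

A higher dose or longer exposure would thus gain you very little, while risking toxicity and leaving you with a first clutch that no longer replicates the other two. I'm confident the ablation is sufficient for this screen. Change nothing, and run the other two clutches with 5 µM from 5 to 7 dpf and collection at 9 dpf.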